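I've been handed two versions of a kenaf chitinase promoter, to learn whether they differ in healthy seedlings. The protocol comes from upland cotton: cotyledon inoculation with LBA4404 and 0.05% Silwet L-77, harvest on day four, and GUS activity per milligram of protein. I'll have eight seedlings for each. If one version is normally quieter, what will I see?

Uneven cotyledon size would be most people's concern, but dividing by protein deals with it.

What catches my attention is that setting up the measurement is itself a stimulus. Cells can respond to a routine step so strongly that their original differences disappear. Washing cultured astrocytes free of serum lifts one genotype's calcium peaks to match another's, probably through loss of lipoproteins.

Chitinase promoters often respond to infection, so inoculation might lift my quiet version towards the active one, and I'd wrongly call them equivalent. In kenaf that remains a suspicion.

For cotton, LBA4404 is the starting strain when signal is short, with roughly tenfold the activity of GV3101 and fourfold that of EHA105. It and Silwet also amplify wound transcription, so EHA105 with 0.01% Tween 20 is preferred when stress matters. The ranking is unexplained and doesn't reliably cross species. I'll pilot all three strains with 0.01% Tween 20, measuring GUS and a kenaf wound transcript beside untreated seedlings, then compare the promoters under the mildest conditions that detect both.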